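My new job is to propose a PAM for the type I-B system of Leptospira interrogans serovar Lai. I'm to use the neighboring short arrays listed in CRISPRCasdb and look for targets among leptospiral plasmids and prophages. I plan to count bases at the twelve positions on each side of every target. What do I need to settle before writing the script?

Most people would feed the downloaded spacers to an end-to-end mapper and collect the flanks. I can't rely on that, because the database cuts the repeat short in this cluster and leaves about eight of its bases on every spacer. A real target need not match those bases, so the mapper can reject it. If they lie on the PAM side, the motif ends up inside my supposed protospacer and my twelve positions start beyond it. A local aligner might clip the excess and save both hit and motif, but I don't want to depend on that.

Agreement among the arrays won't reassure me either, since they carry the same mistake. The important work is looking at spacer ends before I search.

I'll pool the spacers of this repeat family, turn them all the same way, and remove duplicates. Copies of one spacer would share ends for an innocent reason. Then I'll stack the set by its first base and again by its last, looking for a block present in nearly every row. One conserved base isn't enough, as it could be real spacer sequence.

Next I'll compare the listed repeat with a characterized relative's, trying both strands because the recorded direction may be backward. A block that supplies the missing piece is especially convincing. If I had only one or two spacers, I'd rely on this comparison. It tells me where the boundary belongs, though not why the software missed it.

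I'll move the block from each spacer into the adjoining repeat. One outermost repeat per array gets nothing that way, so I'll extend it by the same length into the flanking DNA. Any set with varied ends and a complete repeat stays untouched.

The benefit hasn't been shown in side-by-side searches, but recovering the whole repeat is reason enough for me. My script will map the corrected spacers, exclude hits within CRISPR arrays, orient the targets, and count twelve positions outward from the new ends.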